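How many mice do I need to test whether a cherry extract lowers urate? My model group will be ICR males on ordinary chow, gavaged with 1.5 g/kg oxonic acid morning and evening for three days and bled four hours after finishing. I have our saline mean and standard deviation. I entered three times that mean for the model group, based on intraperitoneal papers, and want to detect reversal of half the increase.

Establish that there is an increase before calculating group sizes. Your regimen can leave urate at roughly control levels, giving the extract no excess to reverse, whatever injections achieve. Findings differ across labs, so pilot saline against inhibitor, sampling at one, two, four and eight hours.

Consider including inosine at 1.5 g/kg per dose, alone and combined, although the combination reaches only about 120 µM. Alternatively, oral potassium oxonate alone, at 250 mg/kg daily for a week, can elevate urate in Kunming mice, with renal damage. Power the experiment from your own measured rise and variance.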